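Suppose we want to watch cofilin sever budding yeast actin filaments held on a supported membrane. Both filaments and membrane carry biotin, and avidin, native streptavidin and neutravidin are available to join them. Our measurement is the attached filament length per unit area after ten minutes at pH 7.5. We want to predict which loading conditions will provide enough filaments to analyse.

Each counted filament first approached the surface and then bound. Biotin release is negligible over minutes, so early coverage reflects the capture rate. In a simple model,

capture rate ∝ c × f × exp(−U/kT),

where c is filament concentration, f is the fraction of free sites, U is the energy cost of approach and kT is thermal energy. Biotin's equilibrium affinity does not appear, so it cannot guarantee capture.

U includes steric and electrostatic terms. The latter acts over roughly 0.3/√I nanometres, with ionic strength I in mol/L. This gives about 1.4 nm at 50 mM KCl and 0.3 nm at 1 M.

Actin is negative, so positive avidin lowers U. Adding salt to prevent sticking removes that help, so load avidin at 50 mM. Negative streptavidin raises U, so screen it with 0.5–1 M. Neutravidin contributes little, so either extreme should serve.

Attraction can also retain filaments without biotin, making a biotin-blocked control necessary. This argument gives only directions, so verify coverage and filament integrity for yeast actin across a short salt series.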